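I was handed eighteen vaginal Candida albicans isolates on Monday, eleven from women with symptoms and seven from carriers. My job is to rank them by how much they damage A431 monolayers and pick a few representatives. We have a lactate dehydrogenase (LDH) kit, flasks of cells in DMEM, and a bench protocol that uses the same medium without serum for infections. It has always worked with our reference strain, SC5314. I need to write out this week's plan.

The line I need to change is the infection medium. LDH release depends on hyphae and the candidalysin they secrete. SC5314 filaments even in serum-free DMEM, but most vaginal isolates stall as yeasts or short germ tubes. I could get a perfect positive control and nothing to rank. I'll infect in RPMI-1640, which lets most isolates filament. Adding serum would only bring background LDH and push even poor filament formers into clumps.

1. I'll seed about 5 × 10⁴ cells per well in 96-well plates and grow them to confluence in RPMI with 10% serum.
2. I'll serum-starve them overnight in RPMI.
3. Next morning, I'll replace the medium with 100 µL of serum-free, phenol red-free RPMI.
4. I'll suspend the yeasts in that same medium and add one per 100 epithelial cells. For 5 × 10⁴ cells, that means 100 µL at 5 × 10³/mL. Every plate gets SC5314 wells and uninfected wells at equal volume.
5. After 24 hours at 37°C in 5% CO₂, I'll inspect for hyphae, centrifuge gently, and measure supernatant LDH.
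6. I'll calculate relative damage as 100 × (isolate − uninfected)/(SC5314 − uninfected).

A few isolates go through first as a pilot. The uninfected cells must tolerate the medium change, and the isolates should reproducibly exceed background. Roughly a tenth to a third of the reference's damage would be normal. If only SC5314 registers, I'll question my conditions before calling anything harmless. The evidence for DMEM's failure is thin, and this dose is workable without being a proven optimum, so the pilot matters.

Then I'll run all eighteen in independent experiments and choose representatives by measured damage, since neither symptoms nor hyphal frequency predicts it reliably. IL-8 release or ECE1 expression could support the ranking, although IL-8 also depends on candidalysin and is unlikely to rescue a failed plate.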